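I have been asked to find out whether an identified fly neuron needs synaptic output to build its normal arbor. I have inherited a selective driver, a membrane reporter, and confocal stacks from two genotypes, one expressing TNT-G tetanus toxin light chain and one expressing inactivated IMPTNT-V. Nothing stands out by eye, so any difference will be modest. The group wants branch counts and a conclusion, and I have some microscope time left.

Suppose the counts match. I couldn't say whether both constructs left the arbor alone or both changed it. IMPTNT-V can nudge branching and may not be completely dead. That rests on one cell type, with the cause unsettled, so I have no correction factor to borrow.

I therefore need reporter-only flies, raised beside fresh crosses of both toxin lines, with matching driver and background. I would sooner image fewer regions than lose either control.

I'll count dendrites and terminals separately, since opposite changes could cancel. Calling the reporter-only, inactivated and active means R, I and T, I'll put confidence intervals on T − R, I − R and T − I. Whatever shift appears in I − R is exactly what the inherited design subtracts from the total. Only an interval ruling out meaningful shifts will persuade me that the control is neutral. If both lines move equally, residual activity and nonspecific effects both stay open.

Finally, I'll check reporter brightness, and repeat with Kir2.1 before blaming lost activity, because disrupted vesicle trafficking could affect growth directly.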